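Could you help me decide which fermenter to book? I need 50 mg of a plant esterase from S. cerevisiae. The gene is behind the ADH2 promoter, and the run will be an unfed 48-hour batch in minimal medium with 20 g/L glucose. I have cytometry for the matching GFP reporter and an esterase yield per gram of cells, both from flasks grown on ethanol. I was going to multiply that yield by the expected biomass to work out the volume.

Hold the booking, because that yield is unlikely to carry over. After glucose runs out in minimal medium, ADH2 expression can be around thirty-fold below its level in ethanol-grown cells. Your vessel could be more than ten times too small.

For a 48-hour harvest, try SSA1 first. Its expression climbs through the diauxic shift and peaks at about two days, whereas HXT7 peaks at about one. SSA1 has only slim reporter evidence behind it, so verify it before scaling.

Integrate GFP reporters for all three at one locus, with TEF1 and GFP-free controls. Follow them from early growth to harvest in your buffered glucose medium, measuring glucose and ethanol and sampling about four-hourly around the shift. From mean fluorescence and scatter, calculate N = FL / sqrt(FSC × SSC), then 100 × (N / Nref − 1) against the GFP-free strain.

Test the esterase behind the two promoters that best combine low early and high late expression, recording growth and titre. Divide 50 mg by the better 48-hour titre, allowing for purification losses, to get your volume.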